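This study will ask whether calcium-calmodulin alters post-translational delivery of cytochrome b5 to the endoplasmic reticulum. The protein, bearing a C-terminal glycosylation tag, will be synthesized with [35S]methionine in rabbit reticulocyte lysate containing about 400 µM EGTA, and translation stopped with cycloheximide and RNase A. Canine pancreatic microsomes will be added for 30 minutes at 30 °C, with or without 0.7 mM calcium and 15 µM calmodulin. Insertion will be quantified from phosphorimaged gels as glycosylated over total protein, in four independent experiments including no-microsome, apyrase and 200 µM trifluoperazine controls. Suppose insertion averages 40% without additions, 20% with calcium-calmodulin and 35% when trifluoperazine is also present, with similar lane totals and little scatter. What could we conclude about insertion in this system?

Let's start with what moves the band. The tag gains a glycan only when it reaches the lumen and oligosaccharyltransferase acts on it, so we are measuring insertion followed by glycosylation. Translation has already stopped, and similar lane totals argue against selective degradation changing the ratio.

Now suppose insertion were completely unaffected. Could we still get 40%, 20% and 35%? We would need the additions to halve glycosylation of protein already inserted, and trifluoperazine to undo most of that. Calmodulin stays outside the vesicles, while the enzyme's active site faces inward. Calcium, at very roughly 0.3 mM above the EGTA, could affect the microsomes, but a calmodulin antagonist would have no obvious reason to repair that. Failed glycosylation is therefore a much less likely explanation than reduced delivery.

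Next we should question the drug, since 200 µM trifluoperazine partitions into membranes, and cytochrome b5 can insert without much assistance. To fake the rescue, it would have to raise insertion about 1.75-fold independently of calmodulin, offsetting a separate inhibition by calcium. That is possible, but lysate protein will bind some of the drug, and a return to just below baseline is what we expect from antagonism. A drug-only lane near 40% would settle the point. Meanwhile, calmodulin has a simple way to act, because its calcium-bound form binds exposed hydrophobic helices such as a tail anchor.

So we can conclude that calcium-calmodulin roughly halves post-translational insertion of cytochrome b5 over 30 minutes in this system, and that trifluoperazine restores about three quarters of the loss, supporting a calmodulin-dependent effect. We would not yet know whether calmodulin binds the tail directly, whether it slows insertion or reduces the competent pool, or whether this happens at cellular calcium levels.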